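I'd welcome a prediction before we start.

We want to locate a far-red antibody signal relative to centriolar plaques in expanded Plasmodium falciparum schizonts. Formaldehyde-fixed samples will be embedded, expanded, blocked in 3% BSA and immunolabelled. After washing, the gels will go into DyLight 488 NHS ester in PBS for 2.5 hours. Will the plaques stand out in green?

Bleed-through is the common fear, but green and far red are well separated. More relevant is that a general stain follows an additive, since additives can change what such stains reveal. When this dye is mixed with 3% BSA, it outlines red cell, parasite and nuclear membranes, a pattern that can be subtracted from DAPI to split crowded nuclei.

That unexplained switch requires BSA in the dye solution, though, and yours has none. Blocked gels stained in plain PBS still show protein density, so expect prominent plaques and rhoptries. Keep your block, stain at 10 µg/mL in PBS as planned, then wash, re-expand in water and use the plaques as your landmarks.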